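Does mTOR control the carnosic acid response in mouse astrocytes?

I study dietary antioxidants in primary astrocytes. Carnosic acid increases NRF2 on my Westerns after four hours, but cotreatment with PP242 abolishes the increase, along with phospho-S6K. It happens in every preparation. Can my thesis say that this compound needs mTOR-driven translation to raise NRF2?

So far you can say only that PP242 blocks the increase, perhaps independently of mTOR. The translation argument sounds natural for an unstable protein, but HEK293T cells can lose induction under PP242 and keep it under Torin1, rapamycin or starvation. An off-target action is the leading explanation there. The evidence is slim and not all labs agree, so find out what astrocytes do.

Put those four treatments beside vehicle, each with and without carnosic acid, at one oxygen level. Above all, include Torin1, which reaches mTOR's active site with a different scaffold. Try 250 nM, then adjust until it and PP242 lower phospho-S6K and phospho-4E-BP1 equally. Use rapamycin at 20–100 nM, remembering that it only partly inhibits mTORC1.

For each condition, subtract baseline from stimulated NRF2 after correcting for loading, and test that gain against the vehicle gain. If Torin1 blocks it too, pursue genetic confirmation. If only PP242 does, write "probably off-target," however consistent your preparations are. Settle this before studying translation.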